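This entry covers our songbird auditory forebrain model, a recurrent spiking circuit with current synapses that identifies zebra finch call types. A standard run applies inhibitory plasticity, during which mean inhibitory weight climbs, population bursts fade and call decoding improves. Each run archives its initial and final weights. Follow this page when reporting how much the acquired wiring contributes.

The climb in mean inhibition matters, because suppressing bursts could by itself explain nearly all the improvement.

1. Record g, mean inhibitory over mean excitatory charge per spike, at both ends of the run. This captures the global change.
2. Build an untrained circuit from the initial weight distribution, with inhibition multiplied by g_final/g_initial, identical calls and no plasticity. This essential control has the balance without the learning. Sampling final weights would merely imitate a shuffle.
3. Compare its rates, spike irregularity, correlations and leading principal component variances with the trained circuit's, retuning g until they agree. Otherwise, a gap could reflect different regimes.
4. Inspect a within-type shuffle likewise, but never treat its collapse as proof. Misplacing tailored inhibition can wreck activity even where random wiring would suffice.
5. Refit each frozen circuit's decoder, since responses differ. Report (trained − control)/(trained − initial) for held-out accuracy, with seed intervals. Values near zero mean balance is enough.
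6. Repeat with noisier calls or syllable sequences, because this approach has had little testing on demanding tasks.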